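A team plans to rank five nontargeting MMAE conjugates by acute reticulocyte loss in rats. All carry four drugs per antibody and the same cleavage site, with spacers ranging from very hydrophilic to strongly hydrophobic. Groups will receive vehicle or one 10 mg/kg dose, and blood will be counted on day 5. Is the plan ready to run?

Equal antibody doses might seem to risk unequal amounts of drug, but the uniform loading excludes this. A subtler question concerns the brief observation, since short tests can mistake sluggishness for inactivity. An impaired enzyme may thus be scored as unable to burst bacteria when it merely starts late. Among MMAE conjugates, this danger arises when equally hydrophobic linkers are compared for protease cleavage, whose harm seems to emerge over several doses.

This team, however, is varying hydrophobicity and asking about acute injury. That is the rapid effect which the ordinary screen detects, four to seven days after one dose. The study can proceed unchanged, with the conjugates ranked by their day 5 reticulocyte counts relative to vehicle.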